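**Interpreting conditional lines**

Anyone treating plant cuttings with a chromosome-doubling drug would assume that doubled shoots are its work. However, some can arise from shaking in medium and solvent without the drug, possibly from stress. A small yield may owe nothing to the active compound.

Likewise, a reaction that stops when a ubiquitin-carrying protein is omitted seems to need that protein's chemistry. With the truncated ligase HUWE1, though, even a carrier that cannot be loaded can support product formation, by an unknown route. In both cases, leaving everything out tests more than the feature of interest.

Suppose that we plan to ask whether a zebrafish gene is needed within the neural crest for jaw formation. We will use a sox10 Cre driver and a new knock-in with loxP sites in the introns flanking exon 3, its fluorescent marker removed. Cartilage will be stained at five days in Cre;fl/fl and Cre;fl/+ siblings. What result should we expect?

Recombination is our drug, or our chemistry. Two insertion-bearing alleles are the handling, or the protein's bare presence. Expect an abnormal jaw if the crest needs the gene, but also if the insertions disable it in a neighbouring tissue that guides the crest. This design could invent a crest requirement.

The precedent is from mice, where intronic placement, cassette removal and nonsignificant qPCR can all accompany an almost null floxed allele. Whether this fish allele is affected needs testing.

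1. Raise fl/fl and fl/+ siblings without Cre alongside the planned groups.
2. Stain all four for protein before the jaw forms, and score cartilage at five days.
3. If Cre-negative homozygotes match the mutants, report a constitutive hypomorph with no established site of action.
4. Otherwise, assign only the additional, Cre-dependent defect to the recombined lineage.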